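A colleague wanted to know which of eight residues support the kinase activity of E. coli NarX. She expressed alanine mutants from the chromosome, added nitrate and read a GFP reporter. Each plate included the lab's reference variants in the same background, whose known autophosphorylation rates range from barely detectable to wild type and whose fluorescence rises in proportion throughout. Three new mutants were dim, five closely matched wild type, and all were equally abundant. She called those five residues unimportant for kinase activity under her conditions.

Her reading is sound. Wild-type output becomes misleading when a little kinase activity is enough to drive the whole response. Weak and healthy enzymes then give the same signal, and separating them takes an autophosphorylation assay on purified protein.

The reference variants show that this reporter has no such plateau over the range that matters. Their fluorescence follows their known rates all the way to wild type, in the same background and on the same plates as her mutants. A substitution that removed much of the activity would therefore have lowered the signal. She has no need to purify the five normal mutants before making her call.

She can finish in the usual way, by subtracting background, normalizing fluorescence to cell density and reporting each mutant relative to wild type with a confidence interval. The three dim mutants are present at normal levels, so those residues matter for NarX signaling. The other five can stand as unimportant under the conditions tested, with the reference curve shown beside them in the figure.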